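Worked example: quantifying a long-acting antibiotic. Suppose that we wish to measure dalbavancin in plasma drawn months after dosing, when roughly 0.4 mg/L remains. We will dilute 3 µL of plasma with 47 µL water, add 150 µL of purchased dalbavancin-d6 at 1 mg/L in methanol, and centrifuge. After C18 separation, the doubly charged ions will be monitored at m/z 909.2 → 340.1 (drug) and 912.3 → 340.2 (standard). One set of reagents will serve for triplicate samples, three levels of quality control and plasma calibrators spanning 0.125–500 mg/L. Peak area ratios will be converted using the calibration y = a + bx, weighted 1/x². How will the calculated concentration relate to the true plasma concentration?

The internal standard is in large excess. Each tube receives 150 ng of it, whereas the plasma supplies only about 1.2 ng of drug. Could unlabelled dalbavancin in the standard inflate the result? An illustrative impurity of 0.1% would contribute 0.15 ng, equivalent to 0.05 mg/L in plasma, or about an eighth of the true signal.

However, every calibrator, quality control and sample receives the same amount of the same solution. The impurity therefore adds a constant to every peak area ratio. The fitted intercept, a, absorbs that constant, and calculating x = (y − a)/b removes it. The 1/x² weighting ensures that the low calibrators determine the intercept well. Bias would arise if the line were forced through zero or the standard lot changed between calibrators and samples, and neither applies here. A much larger impurity would erode precision, first at the 0.125 mg/L calibrator, but our sample is about three times higher.

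The calculated concentration will therefore match the true value, about 0.4 mg/L, within ordinary assay error.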